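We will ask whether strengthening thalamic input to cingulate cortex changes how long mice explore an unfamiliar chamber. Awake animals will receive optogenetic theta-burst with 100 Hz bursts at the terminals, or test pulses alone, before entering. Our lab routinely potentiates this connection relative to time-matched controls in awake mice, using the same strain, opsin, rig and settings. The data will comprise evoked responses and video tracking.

The protocol already works in this exact awake preparation. Screening is needed when only slices support a protocol, because transfer can fail. For example, mouse orbitofrontal responses in dorsomedial striatum barely shift after theta-burst or 5 Hz, yet fall strongly after minutes at 60 Hz. That evidence is sparse and outcomes vary by lab, so each must check locally, as ours has.

We will therefore keep theta-burst. We will report the stimulated-minus-control difference in exploration time and baseline-normalized response, using one value per mouse and giving confidence intervals.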